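Pelleting filtered culture fluid is intended to show whether a structural protein forms non-infectious virus-like particles. A defective version can nevertheless give a substantial pellet, probably because clumps leave the cell on membrane fragments. Electron microscopy is needed to see whether particles exist.

Heating coated nanotubes in oxygen is intended to measure their polymer by weight loss. Polyamine-coated tubes probably burn along with it, exaggerating the coating, so nitrogen analysis is preferable. In both examples, a specific measurement exposes what a bulk one conceals.

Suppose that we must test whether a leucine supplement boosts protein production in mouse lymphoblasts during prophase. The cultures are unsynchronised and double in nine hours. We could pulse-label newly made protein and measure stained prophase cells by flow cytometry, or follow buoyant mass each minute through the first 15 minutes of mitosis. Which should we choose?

The second option infers one product from overall accumulation, which overestimates it whenever other material arrives too. Mass gain corresponds to the pellet or the weight loss, and labelling to the specific test. The added contribution comes from mitotic swelling, possibly through ion uptake. A supplement that altered swelling could thus appear to alter synthesis.

Choose labelling, with ten-minute O-propargyl-puromycin pulses. Identify prophase cells by phospho-histone H3 and cyclin A together, and compare their labelling directly between supplemented and unsupplemented cultures, using G2 cells only to judge whether any boost is specific to prophase. A positive result will not validate the mass slope, because swelling can steepen it while translation also increases. If mass data are wanted, collect them with vehicle and with EIPA, starting at 10 µM from one to four hours before mitosis. Interpret the inhibited slope as biosynthesis only once swelling is suppressed, G2 growth preserved and labelling unchanged by the inhibitor.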